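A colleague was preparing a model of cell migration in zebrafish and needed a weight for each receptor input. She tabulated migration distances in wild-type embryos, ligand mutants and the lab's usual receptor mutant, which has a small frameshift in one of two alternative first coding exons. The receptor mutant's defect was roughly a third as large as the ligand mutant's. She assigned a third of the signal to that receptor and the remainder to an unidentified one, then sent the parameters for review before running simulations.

These weights cannot be approved yet. Transcripts using the other first exon escape the frameshift, so the input credited to an unknown receptor may come from the known one. Blot migrating-stage embryos with an antibody that sees both isoforms. Then disrupt an essential shared exon, or delete the coding region, and demonstrate protein loss. Remeasure how often and how badly migration fails in that line, the original line, ligand nulls and wild type together. Keep the second input as a hypothesis only if embryos with no receptor protein still migrate better than those without ligand.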